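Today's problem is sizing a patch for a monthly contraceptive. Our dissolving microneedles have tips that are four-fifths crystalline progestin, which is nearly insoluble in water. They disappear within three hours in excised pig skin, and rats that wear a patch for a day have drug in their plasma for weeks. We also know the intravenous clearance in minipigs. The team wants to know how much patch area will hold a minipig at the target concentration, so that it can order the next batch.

The required load is clearance times target concentration times dosing interval, divided by the absorbed fraction, F. You may be tempted to borrow F from rats and trim it a little. That could leave you more than twentyfold short.

Tips like these can need days to dissolve in a living minipig, probably because its thick skin does not sweat and supplies little water. Excised skin sits in buffer, and rat skin is thin. Peel the patch off after a day, and the intended depot may come away with it.

So settle wear time before area. Pilot the final patch and dressing on live minipigs for 24 hours, 48 hours and longer. Inspect the tips, assay leftover drug, and sample plasma before removal, closely afterward, daily for a week and then weekly. Take the shortest tolerated wear at which tips are gone, residue levels off and exposure persists. Evidence is thin, so two days is only a starting point.

Now divide the dose-normalized area under that plasma curve by its intravenous counterpart to get F. Check that exposure actually lasts a month, and then size your patch.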